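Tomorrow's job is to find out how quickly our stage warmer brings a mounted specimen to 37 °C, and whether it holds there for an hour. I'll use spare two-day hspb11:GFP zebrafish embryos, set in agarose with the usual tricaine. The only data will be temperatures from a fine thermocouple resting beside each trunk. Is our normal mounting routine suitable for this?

I need to fix the probe tip right beside the embryo, at the same depth in the agarose, because the stage's own display may differ from the temperature at the specimen. A still embryo helps me keep that placement.

Tricaine would be a problem if I were asking this hour of heat to induce hspb11:GFP, since the routine dose during heating abolishes the later rise in fluorescence. Tomorrow, though, every number comes from a thermocouple. Whether the reporter switches on has no bearing on how fast the dish warms.

I'll check the probe against a reference thermometer, use our normal dish, lid and medium volume, and log from switch-on until an hour after the reading settles. From the trace I'll take the time to reach temperature, the offset from the set point and any drift. I'll repeat this at the center and edge of the dish, and I'll mount the embryos in tricaine as usual.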